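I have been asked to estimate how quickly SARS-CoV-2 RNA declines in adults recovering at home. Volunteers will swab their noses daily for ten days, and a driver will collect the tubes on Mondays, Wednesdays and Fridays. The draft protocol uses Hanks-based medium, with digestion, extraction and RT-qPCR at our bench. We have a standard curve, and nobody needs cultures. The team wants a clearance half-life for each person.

A half-life comes from a slope, so I need swabs of different ages to be comparable. Some will sit for a weekend in nasal RNases. Since fold loss is ideally 2^ΔCq, one cycle lost in storage would look like a whole half-life. Digestion at our bench cannot bring that RNA back.

The protease therefore has to be waiting for the swab. I'll replace the Hanks medium with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K. The dilute enzyme keeps for about two weeks at room temperature, so freshly made kits will cover the series. Each swab must be processed within three days, including those collected on Monday.

I'll heat the tubes unopened, for 30 minutes at 37°C and 30 at 75°C, and then purify the RNA because late samples will be weak. They count as infectious until our inactivation is validated.

Support for this storage window is thin. Before fitting slopes, I'll hold virus-spiked nasal fluid in fresh and aged tubes for zero, one and three days at our worst expected temperature, and validate with paired patient swabs.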